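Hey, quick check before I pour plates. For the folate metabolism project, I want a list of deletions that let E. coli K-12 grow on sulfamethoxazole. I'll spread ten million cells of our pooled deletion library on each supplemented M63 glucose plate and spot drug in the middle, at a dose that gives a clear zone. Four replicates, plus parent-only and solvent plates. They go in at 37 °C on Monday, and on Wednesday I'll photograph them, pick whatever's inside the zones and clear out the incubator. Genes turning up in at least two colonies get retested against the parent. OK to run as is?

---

Ten million cells over roughly four thousand deletions gives a couple of thousand cells per mutant per plate, so coverage should be fine even within the zone. Spontaneous resistance will contribute some colonies, but requiring repeat hits and retesting should remove most of that noise. The solvent has its own control.

The supplements do more than feed the cells, since methionine, purines and thymidine reduce the demand for folate, and a dense lawn can supply competing p-aminobenzoate. Still, the dose gives a clear zone, so antagonism is evidently not overwhelming. It mainly means that the list will be specific to this medium.

That leaves the incubation, which also acts as a selection for speed. Sulfamethoxazole is bacteriostatic, so a clear zone can contain plenty of living cells. A deletion is unlikely to make the target insensitive. More plausibly it shifts precursor supply or folate demand enough to permit slow growth, often at a fitness cost of its own. On minimal medium, starting from single cells under partial folate starvation, such mutants could easily be invisible at 48 hours. The parent lawn would look finished and all the controls would behave, while the list came out short or empty. Retesting cannot recover colonies that were never picked.

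I think that is a real risk, although I cannot say how many genes it would cost. I would pour and spot as planned, but not discard the plates on Wednesday. Photograph and pick then, and keep them incubating, protected from drying, for about a week, marking new colonies as they appear. Keep the parent plates alongside for the same period, because diffusion of the drug may eventually let ordinary cells grow too, and late colonies only count if they stand out from that background.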